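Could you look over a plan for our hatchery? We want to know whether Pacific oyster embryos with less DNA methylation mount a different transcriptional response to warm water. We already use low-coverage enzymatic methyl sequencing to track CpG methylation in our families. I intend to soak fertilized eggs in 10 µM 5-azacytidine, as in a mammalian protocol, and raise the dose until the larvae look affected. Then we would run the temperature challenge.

Please choose the treatment by sequencing, since malformed larvae can have unchanged methylation. That is what 5-azacytidine does to embryos of the worm Owenia, where decitabine arrests cleavage and zebularine trims methylation by just a few percent. Anemone (Nematostella) embryos tolerate none of these cytidine analogs, yet look normal after losing most of their methylation to GSK-3484862. Neither animal predicts what oysters will do.

1. Divide at least three independent families among matched solvent controls, GSK-3484862 around 5 µM, zebularine at 10, 25, 50 and 100 µM, and your original drug.

2. Record cleavage, gastrulation, survival and larval form, distinguishing stunted larvae from disorganized ones.

3. Sequence with conversion controls. Subtract each treated sample's methylated fraction of CpG calls from its sibling control's.

4. Keep the lowest dose that consistently demethylates and preserves the body plan, even if the reduction is slight.

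5. Allow roughly 8(s/d)² + 2 families to confirm that reduction with 80% power, where d and s are the mean and standard deviation of those differences. The temperature comparison may need more.

Drug stress could itself alter the heat response, so seek genetic support before crediting methylation.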